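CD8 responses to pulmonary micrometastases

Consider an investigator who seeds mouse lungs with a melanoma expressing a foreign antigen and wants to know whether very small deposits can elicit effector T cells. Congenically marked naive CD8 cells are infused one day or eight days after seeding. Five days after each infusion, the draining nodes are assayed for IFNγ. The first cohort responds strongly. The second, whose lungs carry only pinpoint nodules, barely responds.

IFNγ alone cannot distinguish unseen antigen from unfinished differentiation. Small established nodules can provide ample antigen for activation in uninvaded nodes while producing few effectors. The first cohort is the exception, probably stimulated by cell death in the inoculum, and should be treated as a positive control.

The essential addition is a separate measure of recognition. Harvest parallel mice 24 hours after each infusion and compare donor CD69 with that in unchallenged recipients. Retain the five-day IFNγ assay, using five hours of peptide restimulation. When IFNγ is low, baseline CD69 suggests ignorance, while normal induction suggests incomplete differentiation. Support the latter by showing dye dilution without IL-4, IL-5, IL-9, IL-10 or IL-17.

Next, verify by tumor-specific qPCR that nodes are clear at infusion and harvest, and include a stable, noninvasive line. A defect under those conditions requires neither invasion nor progressive growth.

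This account rests on few melanoma lines and one strong antigen, and laboratories disagree. Run both readouts in each new model before assuming it applies.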